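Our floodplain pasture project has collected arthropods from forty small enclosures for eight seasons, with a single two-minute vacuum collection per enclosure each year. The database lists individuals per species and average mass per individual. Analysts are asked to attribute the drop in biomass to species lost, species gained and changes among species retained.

A quick partition counts chance absences as losses, and correcting it by shuffling years with fixed totals removes real decline too.

1. Allocate each collection's individuals randomly to halves A and B, so no time separates them.
2. Partition each half against the other to obtain the year-zero reference.
3. Partition between years using A–A and B–B pairs, which keeps effort equal to the reference.
4. Judge each component by its movement from year zero as intervals lengthen, since chance contributes throughout.
5. Compare with real replicates if possible, because this substitute is lightly tested and patchiness can defeat it.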